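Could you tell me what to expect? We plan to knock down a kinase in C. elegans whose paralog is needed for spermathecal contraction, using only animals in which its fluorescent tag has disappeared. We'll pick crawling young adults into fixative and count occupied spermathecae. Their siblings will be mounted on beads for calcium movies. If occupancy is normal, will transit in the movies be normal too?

Failed knockdown would be the obvious doubt, but you are checking the tag. I'd look instead at whether one assay permits a backup that the other removes, since backups make real losses look negligible. Removing a methyl group from DNA can similarly leave a protein's affinity almost intact, probably because it adjusts its grip.

Your counted worms can bend until they die, which may help force embryos through. The count could thus acquit a kinase that matters.

So either result is possible. A knockdown with normal occupancy can fail most transits when immobilized, though there is too little evidence to give odds. Keep the kinase until you have filmed about ten first ovulations, each until exit or for 30 minutes. Score unfinished transits as failures, and compare with identically mounted controls, which should almost all succeed.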